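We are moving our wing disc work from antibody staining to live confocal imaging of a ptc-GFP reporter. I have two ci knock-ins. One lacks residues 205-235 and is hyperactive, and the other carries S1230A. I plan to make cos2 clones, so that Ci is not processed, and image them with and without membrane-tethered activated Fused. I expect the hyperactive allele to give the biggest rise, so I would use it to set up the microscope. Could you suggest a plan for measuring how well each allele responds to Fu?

Change your prediction first. Without Cos2, activated Fu strongly stimulates Ci with intact Fu sites, but it fails to stimulate, and often inhibits, Ci missing a site cluster. Your deletion removes S218 and your substitution removes S1230, so expect both to stay flat or fall, often by about half. Hyperactivity gives no protection, because a deletion can relieve inhibition while removing activating sites. Cos2 probably helps Fu work through an incomplete set, so cos2 clones alone could hide a strong response, whichever reporter you use.

1. List the sites lost and retained in each allele, covering all reported ones, including S218, S286/T294, S1230 and S1382.
2. Make each knock-in the only Ci source, with a dose-matched wild-type control in every background.
3. Measure Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity. The deletion may already be near maximal in those clones, so set the detector to capture both bright signals and decreases.
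4. Express activated Fu in anterior smo clones and in smo cos2 clones, each with a matching control lacking the transgene.
5. Divide clone GFP intensity by anterior-posterior border intensity in wild-type discs from the same experiment. The Fu effect is this activity with Fu minus that without it. Test it two-sided.
6. Confirm that wild-type Ci rises in the clones lacking Cos2, roughly twofold. This is your positive control for the kinase.
7. Compare each allele's border with and without Fu kinase activity before calling it unresponsive.
8. Fix some discs and stain full-length Ci to separate abundance from activity. Score anterior Engrailed too, since the reporter may saturate and Engrailed can repress ci.

Evidence for the inhibition is limited to tethered Fu with imperfectly matched smo controls, and its cause is unknown. Your matched clones will check it. Confirm any attribution to S218 with point mutants, and do not assume inhibition at the normal border.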